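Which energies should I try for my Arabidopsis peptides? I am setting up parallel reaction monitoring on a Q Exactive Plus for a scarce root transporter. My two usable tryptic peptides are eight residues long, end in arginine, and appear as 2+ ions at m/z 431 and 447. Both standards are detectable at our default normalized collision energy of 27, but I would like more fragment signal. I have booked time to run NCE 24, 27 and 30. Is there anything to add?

Switch to direct collision energy (CE) and go much lower. For a 2+ ion, CE is roughly NCE × (m/z ÷ 500) × 0.9, so your three runs cover only about 19-24. Peptides like yours usually do best at 10-12 on a Plus, around half your default. The likely explanation is that a mobile proton makes short peptides easy to break, and surplus energy then breaks the fragments too.

Run 10, which is as low as the instrument goes, then 12, 14 and onward until the loss is obvious. Graph your top ten or so fragments and their total. Don't wait for a bell shape. If 10 wins, write "maximum at instrument limit," since you cannot see what happens below it.

Next, look at the fragments in root digest, where the biggest may have interference. Quantify on a clean one, use its own best CE, and keep enough qualifier signal for ratio checks. This guidance comes from few peptides and has exceptions, so finish with triplicates at your chosen setting and at NCE 27.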